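Dear student,

A bag of antimicrobial premix bought from a veterinarian leaves no trace in a feed mill's accounts. The farmer may not mention it either. A survey comparing invoices with interviews can thus find perfect agreement while missing many herds that use the drug.

Or consider timing protein export by releasing a fluorescent cargo from a tether inside cells. After long starvation, it can lag while other assays look normal, possibly because release itself slows. Another cargo on that tether would settle nothing. In both examples, the second witness has the first one's weakness.

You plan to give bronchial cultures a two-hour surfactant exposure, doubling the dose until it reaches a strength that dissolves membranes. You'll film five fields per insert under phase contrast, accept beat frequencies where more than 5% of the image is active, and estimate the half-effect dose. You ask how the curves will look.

Your two witnesses also depend on each other, so their agreement can survive a serious mistake. Frequency is your invoice, active area your interview, and pixel fluctuation the tether they both hang on. The analogies can't give the direction of error, but in these cultures activity can fall and then rise again at lethal doses. Moving debris may be responsible, though that isn't established. Your curves could flatten or reverse, understating the harm.

Please don't rely on active area alone to admit a frequency. Establish survival in each filmed insert with resazurin, supported by lactate dehydrogenase release and resistance. Begin with 50% of same-donor vehicle viability as a working cutoff, check it against pilot histology, and lock it. Where low viability is corroborated, report cytotoxicity and withhold the insert from both fits, however lively its video looks.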